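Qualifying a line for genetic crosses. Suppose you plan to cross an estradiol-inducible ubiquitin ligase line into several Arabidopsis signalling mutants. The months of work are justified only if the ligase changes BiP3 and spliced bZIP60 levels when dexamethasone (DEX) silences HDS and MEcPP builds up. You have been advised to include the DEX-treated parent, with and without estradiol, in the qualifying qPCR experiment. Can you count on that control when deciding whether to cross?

Yes. It measures what estradiol does without the construct, so that you can subtract it. Pretreatment with 30 μM estradiol lowers both markers in this background, and a line compared only with itself can qualify with an inactive ligase. The control leaves that suppression in place and accounts for it, provided estradiol's own log2 effect is the same in both lines.

1. Raise the parent and ligase line together, assigning replicate plates of each to estradiol or matched DMSO. This matters most, because the correction must come from plants that shared the same conditions.
2. Include an empty-vector line under both pretreatments. The parent lacks the XVE activator, so it cannot reveal effects of switching XVE on.
3. Spray 30 μM estradiol or DMSO on day 9 after germination. Waiting avoids the stunting caused by continuous exposure from germination, though the markers are still dampened.
4. Give every group 15 μM DEX on day 11 and collect tissue on day 14. The parent must be stressed too, since the quantity you need is a loss of stress induction.
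5. Verify that the ligase appears, HDS declines and MEcPP rises. This shows that both switches work, but all three checks pass even while estradiol is suppressing the markers.
6. Convert each replicate to Ct(reference) − Ct(marker). This puts expression on a log2 scale, where subtraction compares fold changes.
7. From the group means, calculate (ligase line with estradiol − ligase line with DMSO) − (parent with estradiol − parent with DMSO). The remainder belongs to the construct.
8. Obtain its confidence interval from the genotype × estradiol term of a two-way ANOVA. Separate tests within each line do not tell you whether their responses differ.
9. Start the crosses if the ligase line's response clearly differs from those of both the parent and the empty vector. If it simply falls along with them, leave the line out of the crossing programme.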